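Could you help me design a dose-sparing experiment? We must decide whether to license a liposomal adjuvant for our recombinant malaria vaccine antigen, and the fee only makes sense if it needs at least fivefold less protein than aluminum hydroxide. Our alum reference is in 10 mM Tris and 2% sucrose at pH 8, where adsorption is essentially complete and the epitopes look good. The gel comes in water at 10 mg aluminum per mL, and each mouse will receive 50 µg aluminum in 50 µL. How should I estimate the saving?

Fix the reference first, because your saving is measured against it. Alum in nearly salt-free buffer can hold all the protein yet immunize poorly. The penalty might reach tenfold in antigen dose. That figure is uncertain and may not apply to your protein, but it exceeds your licensing threshold.

1. Work out the final ionic strength from I = ½Σcz², with c the concentration and z the charge of each ion. Yours is about 5 mM, roughly a thirtieth of physiological.

2. Make a version with 140 mM NaCl, 5 mM Tris and 2% sucrose. For 1 mL, use 28 µL of 5 M NaCl, 5 µL of 1 M Tris at pH 8, 100 µL of 20% sucrose and 100 µL of gel, with antigen and water to volume. Subtract whatever the antigen stock contributes. If you can run only one reference, use this one. PBS is an alternative, although phosphate competes for the gel surface.

3. Measure adsorption and conformational epitopes in each finished mixture, and look for precipitation. Accept 70–80% binding, but investigate if most protein is free.

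4. Fix the mixing and holding times, and monitor particle size or settling for consistency. There is no established size to aim for.

5. Test each candidate and the liposomes at 0.1, 1 and 10 µg of antigen, keeping aluminum at 50 µg in all alum groups. Include antigen alone, plus your present buffer if you want to learn what salt changes.

6. Measure antibodies after every immunization, ideally with a functional assay too. Select the alum formulation that responds best across doses, and confirm that it beats antigen alone.

7. At each bleed, estimate the antigen doses giving the same titer where the curves overlap. Divide the alum dose by the liposome dose, and judge that ratio and its confidence interval against your fivefold requirement.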